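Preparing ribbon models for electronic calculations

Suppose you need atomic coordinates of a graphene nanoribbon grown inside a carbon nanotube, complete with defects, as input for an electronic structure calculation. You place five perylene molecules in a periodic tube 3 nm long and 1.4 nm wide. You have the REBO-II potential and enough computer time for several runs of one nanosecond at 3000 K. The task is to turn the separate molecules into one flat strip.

The usual shortcut is to strip hydrogen quickly, since it blocks fusion. However, hydrogen also caps ribbon edges, and bare carbon tends to curl into cages or inner tubes. Weaken the C–H bond only moderately, from 4.53 to about 3.8 eV, by raising β in its attraction, B·exp(−βr), from 1.4344 to 1.54 Å⁻¹. Delete no hydrogen. Because the useful range is narrow, scan 1.50–1.57 in steps of 0.01, seeking many hexagons, a nearly planar product and roughly 0.3 bound hydrogens per guest carbon. This supplies model structures without establishing real growth rates.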